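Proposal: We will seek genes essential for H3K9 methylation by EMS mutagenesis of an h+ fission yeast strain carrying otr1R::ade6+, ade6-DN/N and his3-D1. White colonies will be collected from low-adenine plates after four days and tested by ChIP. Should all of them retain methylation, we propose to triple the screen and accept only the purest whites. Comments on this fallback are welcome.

Review: The fallback tightens a threshold on a proxy before establishing that the desired mutants pass it. If a true null gives an intermediate reading in the chosen strain, greater stringency excludes it more thoroughly, and a bigger sample only supplies more of the wrong class.

That could happen here. The expectation of white fits ade6-m210, in which clr4∆ is at most faintly pink. With ade6-DN/N, the same methylation-free mutant can be distinctly pink. Near-whites may instead have altered chaperones or transcription, which lighten colonies by an unknown mechanism, or may have silenced a gene needed for pigment. A collection of methylated whites could thus persuade you that no essential genes remain to be found, when their mutants were on the plates all along.

Please make the next step a color calibration, and preferably do it before the first round. Reports from different groups are inconsistent, so grow your own ade6-DN/N clr4∆ beside the parent under the exact screening conditions. If it is pink, collect pinks of that shade and pass over the whites. Do not rank them by growth without adenine, where chaperone mutants outgrow clr4∆. Reserve ChIP for isolates with strongly raised tlh transcripts, and require background H3K9me2 at both dg and tlh.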